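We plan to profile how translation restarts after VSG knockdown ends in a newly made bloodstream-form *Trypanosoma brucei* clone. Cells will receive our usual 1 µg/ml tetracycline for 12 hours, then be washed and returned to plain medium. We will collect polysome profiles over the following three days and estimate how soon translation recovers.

Flat profiles could be misreported as irreversible shutdown if residual tetracycline sustains RNAi. In an established VSG line, just 300 pg/ml doxycycline arrests maximally, whereas tetracycline needs about 2 ng/ml and is less consistent. Cultures regrow after a 12-hour doxycycline pulse, but from few cells, so late profiles will be interpreted as describing that minority. Since our clone may differ, we will test 0–3 ng/ml doxycycline, wash half of each culture, and follow counts and VSG mRNA for three days. Profiling will use the lowest fully arresting dose, once mRNA recovery confirms washout.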